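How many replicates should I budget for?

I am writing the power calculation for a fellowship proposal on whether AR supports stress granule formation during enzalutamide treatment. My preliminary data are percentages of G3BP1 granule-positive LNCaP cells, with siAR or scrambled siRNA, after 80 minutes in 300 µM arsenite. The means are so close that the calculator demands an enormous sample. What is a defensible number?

Best answer: Get a new effect estimate first. AR knockdown only delays granules, and you lose the difference above roughly 100 µM arsenite or by about 75 minutes. Extra replicates won't recover it.

Give 10 µM enzalutamide for 24 hours, which sensitizes the cells, then try 20 µM arsenite. Adjust to the lowest dose where scrambled controls respond to the pair but to neither agent alone. Fix both siRNA groups at 30, 60 and 75 minutes, and base your calculation on the early gap. These settings have limited support, so pilot a second siRNA too.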